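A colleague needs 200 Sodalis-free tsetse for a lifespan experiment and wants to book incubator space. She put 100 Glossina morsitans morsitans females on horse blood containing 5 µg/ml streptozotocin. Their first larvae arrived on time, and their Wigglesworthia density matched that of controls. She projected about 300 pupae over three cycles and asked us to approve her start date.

The booking should wait, because she can expect 100 pupae at most. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries and ends production after cycle one, even with Wigglesworthia intact. She should keep the existing pupae and start new females on 0.5 µg/ml at every meal from emergence, which preserves fecundity while producing Sodalis-free young. She should compare larvae per surviving female with controls through at least two cycles, screen offspring by qPCR and culture, and breed cleared cohorts without the drug. Their measured yield should set the date.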